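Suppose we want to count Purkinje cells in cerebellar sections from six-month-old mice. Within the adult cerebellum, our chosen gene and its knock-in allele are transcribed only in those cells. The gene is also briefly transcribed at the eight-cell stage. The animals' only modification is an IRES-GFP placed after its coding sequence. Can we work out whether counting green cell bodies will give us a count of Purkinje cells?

Rejecting this line because of its embryonic transcription would confuse two kinds of signal.

First consider constitutive Cre with a lox-STOP-lox reporter. Let r(t) be the excision rate along a cell's ancestry. Since excision is irreversible and inherited, the chance of being labeled at age T is

P = 1 − exp(−∫ r(t) dt), integrated from fertilization to T.

Nothing discounts early events. Activity before implantation, activity after it and leaky expression all accumulate, which is why an adult-specific mouse locus can yield body-wide labeling.

Now consider a fluorescent protein made at rate s(t) and lost through decay and division at rate k:

dG/dt = s(t) − kG.

Protein made at time t is weighted by exp(−k(T − t)). With a half-life of about a day, the weight after six months is effectively zero.

These mice carry only IRES-GFP, so the second equation applies. No DNA is excised, and green fluorescence reports recent transcription, which here belongs to Purkinje cells. Section the cerebellum and count the green cell bodies as Purkinje cells.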